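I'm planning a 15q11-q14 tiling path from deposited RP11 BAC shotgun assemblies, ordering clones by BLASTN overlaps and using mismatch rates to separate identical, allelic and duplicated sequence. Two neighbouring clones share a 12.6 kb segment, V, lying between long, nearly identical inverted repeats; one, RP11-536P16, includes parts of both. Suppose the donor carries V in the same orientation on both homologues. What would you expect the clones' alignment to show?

My first thought is that both physical inserts must carry V the same way round, whichever homologue they came from. But BLASTN compares assemblies, and shotgun assembly relies on reads or read pairs anchoring each segment to distinguishable flanks.

Here, either end of V leads into practically the same sequence. Reads of under a kilobase and subclones of a few kilobases cannot bridge long repeat arms, so orientation rests on sparse differences between them. RP11-536P16 contains parts of both arms, allowing their reads to be confused. Without informative differences near V, both orientations fit equally well, and the choice approaches a coin toss. High base accuracy gives no protection.

I would expect V itself to match almost perfectly, at identical or allelic levels, but it could well appear reversed relative to its flanks, or the flanks could pair with the wrong repeat copies. That would mimic an inversion polymorphism or a separate duplicate, opening a false gap despite the donor's uniform orientation. I would not reject the overlap on that evidence. I would flip V in RP11-536P16 and see whether a continuous alignment returns, then check repeat-specific variants in the original read pairs, or long reads from the BAC.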